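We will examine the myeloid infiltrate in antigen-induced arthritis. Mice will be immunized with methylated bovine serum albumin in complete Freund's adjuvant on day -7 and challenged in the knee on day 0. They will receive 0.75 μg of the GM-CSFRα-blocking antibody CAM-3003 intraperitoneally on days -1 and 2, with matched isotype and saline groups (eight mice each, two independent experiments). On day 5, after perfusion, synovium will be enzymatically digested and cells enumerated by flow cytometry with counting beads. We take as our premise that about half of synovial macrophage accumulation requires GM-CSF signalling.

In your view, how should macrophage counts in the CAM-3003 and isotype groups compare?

I start from the premise that complete blockade would remove about half of the macrophage accumulation, so the question is whether enough receptors stay occupied through day 5. Could the abdominal route prevent that? I doubt it. IgG is absorbed well from the peritoneum within hours, inflamed synovium is leaky, and dosing on days -1 and 2 would ordinarily cover this period.

The amount worries me much more. In a 20 to 25 g mouse, 0.75 μg is only about 0.03 to 0.04 mg/kg, whereas sustained receptor blockade usually takes something like 10 to 30 mg/kg. Each injection supplies about 5 pmol of IgG. Spread through a few millilitres of plasma and interstitial fluid, that gives a rough peak of 1 to 3 nM, with less in the joint. A high-affinity antibody could occupy some receptors briefly at that level. However, the adjuvant-expanded myeloid cells in marrow, blood and spleen will bind and internalize it while making new receptors, and there is almost no reserve to absorb those losses. What remains must compete with locally produced GM-CSF. To approach the full effect I would need high occupancy for days, which seems very unlikely at several hundred times below a usual dose.

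As written, I expect macrophage counts in the CAM-3003 group to be about the same as in the isotype and saline groups, with any small reduction lost in the variation between mice. That would reflect underdosing and would not count against your premise. I would check whether 0.75 μg is a unit error for 0.75 mg, which is about 30 mg/kg, then correct both antibody doses and confirm receptor occupancy on blood and synovial myeloid cells at day 5. With adequate blockade, I would expect accumulation above the unchallenged baseline to be roughly half that in the isotype group.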